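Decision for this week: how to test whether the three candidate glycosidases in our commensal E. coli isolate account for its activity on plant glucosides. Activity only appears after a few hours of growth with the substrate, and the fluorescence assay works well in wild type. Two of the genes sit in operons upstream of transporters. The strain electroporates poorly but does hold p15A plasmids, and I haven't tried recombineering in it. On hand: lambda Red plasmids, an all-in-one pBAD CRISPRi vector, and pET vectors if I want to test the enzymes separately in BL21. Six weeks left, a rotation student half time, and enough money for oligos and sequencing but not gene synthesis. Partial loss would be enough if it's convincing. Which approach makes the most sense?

I'd use CRISPRi, provided your vector is p15A or otherwise replicates in the isolate. It needs few transformants, and you can establish repression before the enzymes appear.

- In weeks 1 and 2, build two guides per gene, a non-targeting control and guides against both downstream transporters.
- In weeks 3 and 4, grow with substrate but no glucose or arabinose, then compare fluorescence per OD with the control. The usual 0.2% arabinose can itself suppress sugar-utilization genes, leaving little activity to measure, and uninduced pBAD may leak enough dCas9. Leak varies by strain, so if all guides are weak, titrate up from very low arabinose before adding substrate, using only doses that preserve control activity. Assay lysates too, since operon knockdown also silences transport.
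- In weeks 5 and 6, rescue hits with a PCR-cloned copy carrying a silent PAM mutation. This is your strongest evidence, because reduced uptake could also prevent induction.

Have the student test the pET constructs meanwhile, which helps reveal redundant enzymes needing combined knockdown. Keep lambda Red as the fallback, since establishing it could consume all six weeks.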